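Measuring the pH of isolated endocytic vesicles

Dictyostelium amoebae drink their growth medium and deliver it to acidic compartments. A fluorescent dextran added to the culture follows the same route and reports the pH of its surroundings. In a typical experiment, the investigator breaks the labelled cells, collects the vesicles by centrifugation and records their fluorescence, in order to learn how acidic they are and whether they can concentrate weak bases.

The most important choice is the isolation buffer. A KCl solution resembling cytosol seems natural, but monovalent ions above approximately 25 mM can cause the vesicles to aggregate and lose acidity. Protons probably leave in exchange for external cations, and in the cold, without ATP, the pump cannot replace them. Because later ATP may not repair the loss, protect the gradient at every stage.

1. Prepare 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl and 1 mM MgCl₂. Adjust to pH 7.3 with Tris, which adds no potassium or sodium. Add 1 mM dithiothreitol just before use. Never dilute the sucrose, as even a brief drop can abolish acidity.
2. Feed exponentially growing cells 2 mg/ml FITC-dextran for two hours, and wash away free dye.
3. Hold the cells in five volumes of buffer on ice for five minutes. Pass them twice through a 5 µm polycarbonate filter.
4. Centrifuge at 4 °C for five minutes at 1,000×g, ten at 2,000×g and ten at 4,000×g, keeping each supernatant.
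5. Sediment the vesicles for ten minutes at 20,000×g. Omit slow purification, such as iodixanol gradients.
6. Resuspend in the same buffer supplemented with 1 mM ATP and 10 mg/ml bovine serum albumin.
7. Promptly measure the 494/450 nm excitation ratio at 518 nm emission, and convert it using pH standards. Expect a pH a little above 6, a few tenths higher without ATP or after freezing.
8. Add 2 µM nigericin to a control, which should approach the buffer pH. CCCP or ammonia may shift it only slightly.

The threshold rests on limited observations, and experience varies among laboratories. Verify it by following pH and clumping over a salt series at constant osmolarity. It may not extend to other organisms or to pumping-rate assays, where chloride can help.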